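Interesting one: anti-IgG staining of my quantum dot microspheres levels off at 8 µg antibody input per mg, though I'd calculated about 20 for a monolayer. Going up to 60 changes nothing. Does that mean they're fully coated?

Not necessarily, although they may well carry all the antibody they can. A calculated monolayer assumes tight packing, while randomly attached antibodies leave gaps and often lie flat, so 8 µg/mg against a theoretical 20 is quite reasonable. That is your input, though, and the amount bound may be lower.

The main alternative is that the stain has plateaued, because the anti-IgG is running out, is too crowded to reach more antibody, or is saturating the detector. Check that the signal is on scale, then restain the 8 and 60 µg samples using a fifth as many beads. If they separate, the stain was limiting.

To get past the crowding question, measure unbound antibody by micro BCA at inputs of 4, 8 and 20 µg/mg. Use bead-free supernatants and a matched blank, since coupling reagents can interfere. If uptake keeps rising, only the staining had saturated. If it levels off too, you've reached capacity under these conditions. Should that be very low and you're using EDC, try fresh reagent and coupling at pH 5 to 6, after washing the uncoated beads with ethanol to remove leftover dot ligands. If it stays low and the dots are oleate-capped, they may be blocking surface carboxyls. Carboxyl titration can miss this, so compare antibody uptake with the same beads without dots.

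If the beads bind antigen well with low background, I'd settle on 10 to 12 µg/mg and carry on. Still block with BSA, because even a saturated antibody layer leaves bare patches.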